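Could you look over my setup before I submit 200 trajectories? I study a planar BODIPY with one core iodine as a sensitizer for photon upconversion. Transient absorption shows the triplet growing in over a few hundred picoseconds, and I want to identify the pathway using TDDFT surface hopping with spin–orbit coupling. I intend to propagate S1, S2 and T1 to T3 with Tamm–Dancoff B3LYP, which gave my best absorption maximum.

Hold the submission, because your five states probably omit the strongest couplings. Those involve iodine lone-pair (nπ*) states roughly 2 eV above S1. Simply adding roots will not suffice, since B3LYP can underestimate these charge-transfer states by more than 1 eV and exaggerate their mixing.

1. At the ground-state geometry, obtain ADC(2) singlets and triplets, starting with ten each. Continue until you see the iodine nπ* states and excitations into the C–I σ* orbital.
2. Run B3LYP, BHLYP and M06-2X with the Tamm–Dancoff approximation, keeping the reference's triple-zeta basis and iodine pseudopotential.
3. Pair states by orbital character and list their energies and couplings. Nearly degenerate singlet–triplet pairs help you spot nπ* states.
4. Discard functionals that put nπ* or σ* states far too low, and rank the remainder on both spin manifolds. This matters more than matching S1.
5. Enlarge the trajectory state space to cover the strong partners, and recheck along the relaxation path and an out-of-plane bend.

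How much the functional changes crossing times is not established. Running a second functional would test that for your sensitizer.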